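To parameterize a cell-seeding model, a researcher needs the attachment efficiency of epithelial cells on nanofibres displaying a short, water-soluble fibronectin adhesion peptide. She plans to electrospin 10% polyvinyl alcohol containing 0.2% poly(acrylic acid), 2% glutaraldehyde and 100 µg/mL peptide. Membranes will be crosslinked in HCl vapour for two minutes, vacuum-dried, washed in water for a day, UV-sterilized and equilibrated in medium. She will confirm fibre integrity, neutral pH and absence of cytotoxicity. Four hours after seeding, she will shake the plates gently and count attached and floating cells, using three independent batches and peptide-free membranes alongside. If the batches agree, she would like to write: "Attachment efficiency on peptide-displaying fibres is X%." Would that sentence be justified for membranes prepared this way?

Her checks cover fibre collapse, residual acid and glutaraldehyde toxicity, and counting both attached and floating cells gives a sensible fraction. The sentence also claims that the fibres display peptide when the cells arrive, which depends on how much goes in and how much stays.

The loading is about 0.1% of polymer mass. For a peptide near 1 kDa, the outermost nanometre of fibre would hold several hundred molecules per square micrometre, which could support adhesion if they remained there and were accessible.

However, polyvinyl alcohol swells in water, and a short peptide need only travel perhaps 100 nm to escape. Even if the network slowed diffusion a millionfold, that would take around a minute, against a day of washing. Retention therefore needs a stable covalent bond.

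Glutaraldehyde is plentiful at about 0.2 M, but polymer hydroxyls, at over 2 M, outnumber the peptide roughly twenty thousand to one. HCl promotes acetal formation with those hydroxyls while protonating the peptide's amines, making them poorly reactive. Some peptide may couple in the spinning solution, but simple imines can hydrolyse during washing. The fibres could therefore be well crosslinked and still lose most of their peptide.

Three batches could agree because all lost it equally. Cells might still attach through the fibre texture or proteins adsorbed to the acrylic acid groups. Higher attachment than on peptide-free membranes would suggest some peptide activity, but similar values could not distinguish ineffective peptide from absent peptide, and the model would inherit a number for the wrong surface.

The sentence would not be justified on batch agreement alone. She should couple the peptide after crosslinking, for example to the poly(acrylic acid) carboxyls using EDC/NHS, and confirm surface peptide on washed, sterilized membranes before measuring the efficiency she reports.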